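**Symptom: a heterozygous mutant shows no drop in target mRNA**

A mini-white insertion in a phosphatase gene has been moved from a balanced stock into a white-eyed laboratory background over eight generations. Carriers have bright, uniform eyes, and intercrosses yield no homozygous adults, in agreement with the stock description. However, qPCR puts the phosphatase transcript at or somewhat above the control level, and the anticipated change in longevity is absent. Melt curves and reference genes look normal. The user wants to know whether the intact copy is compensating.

**Likely cause.** Suspect that the allele was lost before invoking compensation. Ask which flies were chosen as parents. If they were always the darkest, the line may carry only a second, undocumented insertion that recombined away from a paler phosphatase allele. Each insertion can be homozygous lethal, so missing homozygotes offer no reassurance. Nor must the wrong line match wild type: its target transcript can be higher by a third or so. More qPCR will not reveal which insertion is present.

**Diagnosis.** Amplify across the insertion boundary, using one primer in the element and another in the phosphatase gene. In parallel, amplify a fragment within the element and an unrelated genomic fragment. Test the current line, the source stock and the recipient strain. The source should give all three products, and the recipient only the genomic one. If the current line lacks just the boundary product, its marker lies elsewhere.

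**Remedy.**

1. Begin again from the source stock if the boundary product is missing.
2. Look for shade differences in each generation among flies of matching sex and age.
3. Set up separate families from all shades as soon as they appear, taking particular care to save weakly coloured flies.
4. Let the founders reproduce, genotype them, and continue with those that give the boundary product.
5. Because these may still have both insertions, backcross until only one pigmented shade appears, and repeat the PCR on the final line.
6. Remeasure expression and longevity against non-carrier siblings, with the old line as an extra control. Allow about six biological replicates for expression. A decrease of only a quarter is plausible, and it shifts ΔΔCt by −log2(0.75), or about 0.4 cycles.

**Cautions.** Support for this explanation is limited to one stock, and the rise in expression is unexplained. Never accept a line merely because it is pale. If the boundary is present and the symptom persists, measure copy number or map the insertions, since closely linked or similarly pigmented copies can escape sorting.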